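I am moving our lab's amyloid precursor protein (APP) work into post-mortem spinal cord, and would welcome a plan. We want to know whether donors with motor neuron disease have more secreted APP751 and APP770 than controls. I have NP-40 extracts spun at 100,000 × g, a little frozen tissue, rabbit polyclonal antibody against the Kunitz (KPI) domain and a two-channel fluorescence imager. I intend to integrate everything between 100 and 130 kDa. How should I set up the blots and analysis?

Assign the bands before integrating anything. In human cortex, anti-KPI can detect an extra band near 100 kDa that antibodies to the cleaved ends of sAPPα and sAPPβ do not recognise. It may be immature APP or APLP2, which also has a KPI domain, and counting it could mask or mimic a disease effect. This rests on one antiserum and a few cortical extracts, so your tissue may or may not show it.

1. Treat your extracts as containing full-length APP, because spinning does not remove it once NP-40 has solubilised it. Cleavage removes only about 5–10 kDa and glycosylation also shifts migration, so size will not reliably distinguish it. If you can, make detergent-free, high-speed supernatants from the frozen tissue and check them with an antibody to APP's intracellular C-terminus.

2. Run pooled extract on a 7.5% gel. Probe with your anti-KPI and mouse cleavage-specific anti-sAPPα in separate channels. If your anti-sAPPβ is also from rabbit, use parallel lanes for it.

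3. Find the KPI band that overlaps the upper sAPPα band and note its position against the ladder. The lower sAPPα band comes from APP695, which has no KPI domain, so lying near it validates nothing.

4. Place a tight, fixed-size box on that upper KPI band. If a 100 kDa band is present, end the box at the intensity minimum between them, keep background regions off both, and record the lower one as unidentified. Decide how to handle unresolved lanes before unblinding, and check the overlap on every co-probed membrane.

5. Normalise to total protein and report APP-KPI immunoreactivity, covering APP751 and APP770 together. Call it secreted only where you have excluded full-length APP.

6. Answer your secretion question by quantifying the upper band from each cleavage-specific antibody. A rise seen with anti-KPI alone would not establish it.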